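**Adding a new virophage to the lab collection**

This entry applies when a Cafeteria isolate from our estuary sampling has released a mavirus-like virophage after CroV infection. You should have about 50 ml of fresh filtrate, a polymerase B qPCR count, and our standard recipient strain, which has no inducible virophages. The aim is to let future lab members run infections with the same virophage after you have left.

Most people would simply freeze the filtrate, but that reportedly destroys infectivity. Bank carrier cells instead.

1. Filter twice at 0.22 µm, because one pass leaves CroV behind. Refrigerate and use within two weeks.
2. Inoculate the recipient at several doses without CroV, and passage for a week. This lets the virophage integrate into surviving cells.
3. Assay washed cells and select a culture with 0.1–0.3 copies per genome, which favours single-copy carriers.
4. Distribute 0.3 cells per 200 µl well and screen after a week. Use several plates, since positives are scarce.
5. Cryopreserve carrier clones and the plain recipient with a proven protocol, because recovery needs both.
6. Reactivate the virophage by infecting a revived clone with CroV at multiplicity 0.01–0.1. Filter twice after at least 90% of cells die.
7. Boost the low yield once in the recipient, with CroV at multiplicity 0.1 and virophage at no more than 0.01, since higher doses inhibit CroV.
8. Test a frozen vial in replicate, with CroV-infected recipient as the negative control, and sequence the harvest. Neither freezing damage nor long-term recovery is well documented, so your own check matters.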